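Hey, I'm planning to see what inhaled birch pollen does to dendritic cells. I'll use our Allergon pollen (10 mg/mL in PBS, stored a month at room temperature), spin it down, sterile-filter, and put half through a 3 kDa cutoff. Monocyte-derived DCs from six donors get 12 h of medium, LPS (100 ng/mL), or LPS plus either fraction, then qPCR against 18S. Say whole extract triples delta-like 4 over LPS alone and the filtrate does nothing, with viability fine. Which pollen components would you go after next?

Let's follow the pollen first. In an airway, a grain gets wet and releases its soluble contents within minutes. In our tube, as described, it sits in PBS for a month at room temperature. Pollen carries bacteria and fungal spores, and it leaks sugars and amino acids, so without a preservative we have made a microbial culture. Growth needs only days. Dry commercial pollen can age chemically too, but that is a small concern beside a month spent wet, during which microbes and pollen enzymes can consume or alter the original constituents.

Now we spin and sterile-filter. The organisms go, but their endotoxin, lipoproteins, flagellin, nucleic acids and wall fragments remain. These are mostly large or aggregated, so the 3 kDa membrane holds them back. Our dendritic cell therefore meets LPS plus a mixture of microbial stimuli in the whole extract, and little beyond LPS in the filtrate.

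Could that triple delta-like 4? Extra endotoxin alone might not, because 100 ng/mL LPS is already near saturation. But ligands for other innate receptors can cooperate with LPS, and delta-like 4 responds strongly to microbial sensing. A threefold rise with healthy cells is quite plausible. The inactive filtrate tells us little as well, since small pollen mediators may have disappeared weeks ago.

So we shouldn't chase any pollen component yet, because the likeliest source of this activity is microbial growth during storage. We should extract dry pollen for about thirty minutes, filter immediately, and use it fresh or freeze aliquots. Then we compare fresh and old preparations with and without LPS, plate the unfiltered suspensions, and measure endotoxin and TLR2 activity. Polymyxin B alone would not settle it. If only the dry powder was stored for that month, this concern largely disappears. Proteins and polysaccharides above 3 kDa become worth pursuing if a fresh extract with little microbial activity reproduces the rise.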